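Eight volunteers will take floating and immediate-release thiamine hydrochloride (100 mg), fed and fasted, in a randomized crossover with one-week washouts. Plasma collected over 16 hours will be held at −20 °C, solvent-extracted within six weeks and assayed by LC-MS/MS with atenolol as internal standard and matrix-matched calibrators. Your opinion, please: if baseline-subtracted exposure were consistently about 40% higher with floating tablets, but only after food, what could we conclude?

You could conclude that the floating tablet increases thiamine's relative bioavailability by about 40% when taken with food, with no detectable advantage when fasting. Report the within-subject exposure ratios and the formulation-by-food interaction with confidence intervals.

The pattern makes physiological sense. Thiamine is absorbed mainly in the upper small intestine, partly through transporters that a rapidly released 100 mg dose can saturate. After a meal, a floating tablet can remain on the stomach contents and deliver thiamine gradually to that region. During fasting, strong contractions sweep the stomach roughly every 90 to 120 minutes, removing that advantage. Longer gastric retention is therefore the likely explanation, although plasma measurements do not observe it directly.

Loss of thiamine in the freezer would matter only if it affected the treatments unequally. Thiamine is reasonably stable in frozen plasma over weeks, and the molecule being stored is the same whichever tablet supplied it, so any shared proportional loss cancels in the ratio. To create this difference, the fed immediate-release samples would have to lose nearly 30% relative to the fed floating samples, while the fasted pair stayed matched. With treatment order randomized and storage limited to six weeks, that is not credible.

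The crossover controls for differences between volunteers, and baseline subtraction accounts for their existing thiamine. The result would support taking the floating formulation with a meal to obtain its absorption benefit.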